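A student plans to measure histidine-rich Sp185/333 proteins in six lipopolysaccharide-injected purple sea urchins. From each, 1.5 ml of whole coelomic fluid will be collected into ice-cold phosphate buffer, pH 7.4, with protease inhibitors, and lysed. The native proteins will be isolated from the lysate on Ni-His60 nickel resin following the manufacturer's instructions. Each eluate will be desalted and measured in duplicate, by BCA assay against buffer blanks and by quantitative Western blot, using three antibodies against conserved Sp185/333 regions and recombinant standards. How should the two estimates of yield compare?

Let's follow the protein from the animal. Our 1.5 ml contains coelomocytes and the fluid around them, so lysis releases Sp185/333 into a much larger pool of other proteins, even after lipopolysaccharide. Some membrane-associated or aggregated Sp185/333 may leave with the debris, and truncated variants lacking the histidine-rich region may flow through the resin. Desalting loses a little more. All of this lowers recovery, but it happens before we split the sample, so it cannot separate the two estimates.

Now we ask what travels with our protein. Nickel binds accessible histidine clusters and metal-binding sites, whichever protein carries them. The standard protocol works well when an overexpressed tagged protein crowds out weaker binders. Here we have a native, minority target and plenty of spare resin, alongside abundant proteins such as actin and the metal-binding major yolk protein. As a rough illustration, if Sp185/333 is 0.5% of the lysate and we recover all of it, while just 2% of everything else comes along, our eluate is only one-fifth target. For the estimates to agree within about 20%, we would need to remove 99.9% of the other protein, which is unlikely in one step.

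Then we split the eluate. With imidazole largely removed by desalting, BCA counts all the protein present. The Western counts only molecules that transfer and carry the epitopes. Three antibodies give us good coverage, but large multimers may transfer poorly, and truncated or glycosylated forms may react less than the recombinant standard. That would generally widen the gap.

We should therefore expect the BCA yield to exceed the Western yield, probably severalfold, with a ratio that varies between animals. The Western, summed over all specific bands, is the better estimate of recovered Sp185/333, while BCA should be reported as total nickel-binding protein. A total-protein stain beside the blot, ideally with mass spectrometry of the main bands, would show how impure the eluate is.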